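A chitosan film on gold can gain sulfur while it grows thinner. Chemists attaching a sulfur compound to the film would like to count all that sulfur as successful coupling. At high reagent concentrations, however, much of it sits on the metal, probably because the compound pushes the film off.

Microbiologists face something similar when they estimate bacterial polysaccharide from the Congo red dye that leaves solution as cells are spun down. The antibiotic gentamicin can precipitate the dye by itself, and that loss gets counted as binding. Both measurements carry the name of one contributor while including another. We ask users to keep this in mind with requests like the following.

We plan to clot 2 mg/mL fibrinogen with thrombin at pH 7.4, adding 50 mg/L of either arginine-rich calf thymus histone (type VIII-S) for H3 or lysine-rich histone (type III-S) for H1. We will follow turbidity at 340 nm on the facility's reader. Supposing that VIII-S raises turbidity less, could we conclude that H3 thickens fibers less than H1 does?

Here a weighed powder is being credited to one protein, although the balance counts whatever was purified along with it. The 50 mg/L corresponds to total sulfur or total dye lost, and the accompanying histones to sulfur on gold or precipitated dye. Your H3 dose would be overstated. These extra proteins may also act on the clot, so correcting the dose would still not tell you which one was responsible.

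Type III-S is mostly H1, but VIII-S is mostly H4 and H2 variants, with little H3. That ranking comes from one laboratory, so submit each lot for tryptic LC-MS/MS and a 15% SDS-PAGE cross-check. Clot behaviour is too variable to identify a fraction, and a claim about fiber thickness needs electron microscopy. Report only that 50 mg/L of mixed core histones, with the lot stated, raised turbidity less than the H1 fraction did. For a conclusion about H3, repeat the assay with recombinant or individually purified H3.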